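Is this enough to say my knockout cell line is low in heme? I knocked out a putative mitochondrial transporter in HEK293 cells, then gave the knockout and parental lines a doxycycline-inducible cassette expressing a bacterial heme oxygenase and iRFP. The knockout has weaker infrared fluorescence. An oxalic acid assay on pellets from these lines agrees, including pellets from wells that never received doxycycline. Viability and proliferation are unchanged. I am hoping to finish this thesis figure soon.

The usual approach is to treat the wells without doxycycline as the baseline and the chemical assay as independent proof, but every one of those cells contains your cassette. Its oxygenase breaks down heme, and Tet promoters can be active without inducer. A knockout may adjust to that loss differently from its parent while dividing normally. It could be lower in all your current assays and higher when neither line has the sensor.

The essential move is to thaw the lines you froze before adding the cassette.

1. Plate each genotype as three groups: sensor plus doxycycline, sensor alone, and no sensor. Empty-vector lines also serve for the last group. Use one medium and serum lot, since serum supplies heme, and harvest together. Repeat with independent cultures.
2. Determine heme chemically in all groups and normalize to protein.
3. Divide knockout by parental heme within each condition. Only the sensor-free ratio estimates what the knockout does by itself.
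4. Subtract the log of that ratio from the log of each sensor ratio. You can get confidence intervals from the interaction terms of a genotype-by-condition model of log heme. A clear departure from zero means the cassette changes the effect, however well your doxycycline and untreated wells agree.
5. Run a western for tagged oxygenase in untreated cells. A band demonstrates leakage, though it does not prove that leakage caused the difference.
6. Verify the sensor-free comparison by pyridine hemochrome as well as oxalic acid fluorescence. The latter removes iron from heme and also detects existing protoporphyrin, so subtract an unheated blank. If the assays still conflict, leave the direction open.

Evidence for outright reversal is limited and bacterial, so human cells need their own check. If the figure is due first, label it as a comparison of sensor-carrying lines.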